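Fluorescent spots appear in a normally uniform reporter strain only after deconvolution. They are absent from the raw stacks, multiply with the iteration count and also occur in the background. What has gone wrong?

The deconvolution is almost certainly amplifying noise. Iterative methods such as Richardson-Lucy recover real structure first, then start fitting random fluctuations in photon counts, sharpening them into spots. That explains why yours multiply with iterations and appear in the background. A uniform reporter is especially vulnerable because it has little fine structure to recover.

Go back to the raw stacks and compare 5, 10, 15 and 20 iterations with identical display settings. Stop before the background turns grainy, often around 10 for dim data. Increase the regularization too, or lower the signal-to-noise estimate if your software asks for one. Set the background from an empty region so that the camera offset isn't treated as signal.

If spots persist at low iteration counts, image the same immobilized specimen twice and process both stacks identically. Noise spots will land in different places, and the cure is more photons, through longer exposure or averaging. Spots at the same camera coordinates even after you move the stage are hot pixels, which need correcting before deconvolution. Halos or ringing suggest a mismatched point spread function, so check voxel size, numerical aperture, wavelength and refractive indices, or measure one using 100 nm beads.

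Once the control strain looks uniform, keep those settings for everything you compare, at similar signal levels. Don't score the current spots as puncta. If you only need expression levels or cell outlines, skip deconvolution and measure the background-subtracted raw images.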